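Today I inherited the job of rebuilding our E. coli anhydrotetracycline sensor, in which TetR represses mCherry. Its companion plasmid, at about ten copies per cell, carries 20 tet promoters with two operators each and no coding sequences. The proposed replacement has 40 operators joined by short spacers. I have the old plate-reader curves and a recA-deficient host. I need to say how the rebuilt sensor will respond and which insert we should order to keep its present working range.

First I need to classify the sites by context, because these two sets of 40 are unlikely to be equivalent. Bare, spaced operators pull TetR away from the reporter better than operators inside promoters. I therefore predict more leak, less fold induction and a lower midpoint. Keeping our range should take fewer than 40.

Does the lack of coding sequences make the old sites effectively bare? It does not, since a promoter can still initiate transcription. That might hinder TetR binding, though the mechanism is unproven and spacing could matter too. With narrow evidence and no conversion factor, I must measure the gap myself.

I will order 10, 20, 30 and 40 bare operators, with varied 10–30 bp spacers, no sigma factor binding elements and a terminator downstream. Their partners will have 5, 10, 15 and 20 promoters. Multiplying repeats by operators per repeat by plasmid copies gives roughly 100 to 400 sites per cell in each series. I would expect a few thousand to flatten the response, depending on TetR abundance. My zero will be the empty backbone, which can affect output and growth by itself.

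The old dilution series could miss the new transition, so I will extend it downward and include uninduced wells. For each construct I will fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), with inducer concentration I, leak αk, amplitude k, midpoint K and steepness n. Nearly flat curves get no reported K.

Next I will graph K, leak and fold induction against site count for both series. The counts giving equal effects tell me relative potency, and I will recommend the shortest bare array that keeps our range.

Before handing it over, I will digest plasmid from passaged cultures, since repeats can be lost even without RecA, and use cytometry to look for increased noise.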